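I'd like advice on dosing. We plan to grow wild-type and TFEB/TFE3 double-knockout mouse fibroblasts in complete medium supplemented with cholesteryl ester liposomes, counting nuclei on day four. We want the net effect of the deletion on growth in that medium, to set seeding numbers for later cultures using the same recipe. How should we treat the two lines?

You are comparing a mutant's response to something it must first take in. A deletion can impair both steps, which misleads when the whole effect is assigned to one. A BRAF mutation intended to prevent kinase pairing, for example, also weakens some drugs' binding, inflating the apparent need for pairing.

Your knockouts can accumulate less dextran and no detectable liposomal cholesterol even when fed. Evidence from different labs is mixed, so check uptake and match loads if you ever claim a role after entry.

Your present question, though, concerns total growth in a fixed recipe, and any uptake difference belongs in the answer. Give both lines the same liposome concentration that the later cultures will use, include matched vehicle wells, and set your seeding numbers from the day-four counts.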